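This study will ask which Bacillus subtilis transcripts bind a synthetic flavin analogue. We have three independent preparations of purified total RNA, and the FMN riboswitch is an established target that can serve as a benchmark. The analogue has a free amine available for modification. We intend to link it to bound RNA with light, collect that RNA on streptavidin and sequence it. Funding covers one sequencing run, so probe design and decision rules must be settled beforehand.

**Probe design.** Desthiobiotin will be attached only after irradiation. If present earlier, it or its linker can crosslink widely enough to mask the riboswitch, even while competition looks convincing. We accept losing about half the material to avoid this. We will prepare a diazirine probe with a compact terminal alkyne and a matched control without the flavin.

**Sample processing.**

1. We will reserve input, incubate each probe with 5–10 µg of refolded RNA for 30 minutes, irradiate at 365 nm for 15 minutes and ethanol-precipitate.
2. We will click for one hour at 37 °C with 0.1 mM desthiobiotin azide, 0.5 mM CuSO₄, 2.5 mM THPTA and 5 mM ascorbate, then reprecipitate.
3. Denatured RNA will bind streptavidin beads for one hour, followed by two washes each with 1% SDS, 50 mM NaCl buffer and 500 mM NaCl buffer.
4. We will elute in 95% formamide with 10 mM EDTA for five minutes at 95 °C and column-purify.

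**Criteria for sequencing.** Across 10–100 µM probe, RT-qPCR will measure the riboswitch and two unrelated transcripts. With input fraction f, percent input equals 100 × f × 2^(Ct_input − Ct_pulldown). We will select the dose giving the best target-to-unrelated ratio, since background also climbs with dose. The control must recover almost nothing, and free analogue must lower only riboswitch recovery.

**Primary analysis.** Probe triplicates will be compared with flavin-free control triplicates. True enrichment may be under twofold, so candidates will need a log₂ fold change above 0.5 and an adjusted p below 0.05, followed by validation through competition. Unless rRNA is depleted, messenger RNA coverage may be poor, and sparsely covered transcripts will be reported as unresolved.

**Limitations.** Evidence for this design covers one ligand–riboswitch pair, does not separate tag from linker effects, and leaves ordinary biotin and doses below 10 µM unsettled. Recovering our benchmark will test whether it works here.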